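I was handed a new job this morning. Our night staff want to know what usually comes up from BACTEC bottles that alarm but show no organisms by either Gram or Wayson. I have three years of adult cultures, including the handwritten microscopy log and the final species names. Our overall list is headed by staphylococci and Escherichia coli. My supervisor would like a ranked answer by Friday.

Could I just send the overall list? That would assume all organisms are equally easy to miss, and they aren't. Staphylococci are nearly always seen immediately. Wayson picks up most of the faint Gram-negative rods, but perhaps only a fifth of the remaining yeasts. Clumped or sparse yeast cells might never reach the slide, though that is conjecture. My starting guess is therefore that most bottles will be sterile and about half the actual isolates will be yeasts, predominantly Candida albicans.

That guess may not fit our laboratory, so I need rates for each group. I'll use the handwritten log, since final Gram reports may have been revised, and drop the control bottles. Keeping C. albicans apart, I'll tally first-Gram detections as G, Wayson-only detections as W, and complete misses as M. Rescue is W/(W+M), and the double-miss rate is M/(G+W+M).

Friday's ranking will be each group's portion of all the M isolates, with confidence intervals. Before sending it, I'll reconcile rescues, misses and sterile subcultures against all initially blank smears. I'll also remind the night staff that candidemia remains possible after two blank slides.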